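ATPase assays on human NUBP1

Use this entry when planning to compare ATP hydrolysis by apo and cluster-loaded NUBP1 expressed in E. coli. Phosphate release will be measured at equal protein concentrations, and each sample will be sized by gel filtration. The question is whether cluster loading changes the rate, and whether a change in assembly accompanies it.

1. Prepare the apo sample by overnight incubation at room temperature in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS, pH 7.0. This matters most, because colorless NUBP1 can purify wholly dimeric. The chelator yields the monomer that cluster binding dimerizes.
2. Size it in 5 mM DTT beside equally concentrated untreated protein and a mock matched in ionic strength with salt. Only PDC should give monomer. Otherwise, stop and examine folding, free thiols and residual metal.
3. Run a fold-checked mutant with alanines replacing both shared C-terminal cysteines, since its monomer independently supports the assignment.
4. Remove PDC and load both proteins anaerobically overnight at room temperature, using up to 12-fold FeCl3 and Na2S in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0. Include a sulfide-free tube, because iron might bridge by itself. If it does, retest with the donor GLRX3.
5. Desalt and immediately measure size, iron, sulfide and activity, because bridging clusters disappear over hours. Expect just over half dimer.

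If dimerization needs both sulfide and the cysteines, report the loaded mixture's rate against that of the PDC-free monomer.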